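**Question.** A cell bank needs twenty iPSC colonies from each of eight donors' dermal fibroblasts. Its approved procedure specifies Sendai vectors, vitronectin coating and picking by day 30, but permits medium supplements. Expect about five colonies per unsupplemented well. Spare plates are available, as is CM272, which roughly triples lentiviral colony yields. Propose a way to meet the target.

**Model answer.** The supplement's reputation was earned with a different delivery method. An enhancer acts on the cell's defences as well as on its intended target, and if it turns them against the vector, it can remove the very factors that it was meant to assist.

Sendai must keep replicating its RNA, unlike integrated lentivirus, and CM272 induces type I interferon response genes. This is the probable, though unproven, reason that adding it after Sendai transduction can give no colonies. Budgeting for fifteen per well could therefore lose all eight donors' runs.

The bank should omit CM272, since it cannot change vector. Four untreated wells per donor meet the target on average, so six give a margin. Extra treated wells are no insurance against total failure. Using the drug would require amending the procedure to episomal plasmids, with treatment after transfection.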